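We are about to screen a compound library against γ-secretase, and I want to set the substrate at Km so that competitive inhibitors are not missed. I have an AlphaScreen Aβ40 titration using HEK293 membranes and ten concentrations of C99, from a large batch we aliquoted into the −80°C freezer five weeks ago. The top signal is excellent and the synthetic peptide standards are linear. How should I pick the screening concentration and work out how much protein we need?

Remeasure Km with C99 used immediately after purification before committing the library. Frozen C99, especially after a week, can remain highly active at saturation while giving scattered, lagging or stepped signals at the low concentrations that determine Km. Aggregated Aβ probably lets donor and acceptor beads bind different molecules in one clump. Synthetic standards miss this, so neither your calibration nor your top signal validates the curve.

1. Book the purification and titration for the same day. During purification, solubilize membranes in freshly made 1% CHAPSO, dilute, and preincubate at 37°C for two to three hours.
2. Elute, neutralize and quantify the C99, then start reactions at once in 0.25% CHAPSO. Titrate the old batch alongside.
3. Set the incubation from a time course, allowing for lags of about 10 minutes for Aβ40 and 30 for Aβ42. Read promptly.
4. Dilute samples to below 5 nM C99, since it competes for the N-terminal antibody, and match the standards. If Aβ drops below its linear range of roughly 0.25–20 nM, dilute less and calibrate at that C99 level.
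5. Serially dilute actual reactions, particularly the lowest substrate points. Calculated concentration times dilution factor must stay constant within replicate error. If no range passes, start over with new C99, because more wells cannot remove bias.
6. Fit passing data to v = Vmax[S]/(Km + [S]) and screen at the apparent Km for Aβ40. The moles of C99 needed equal that concentration times reaction volume times well count, plus pipetting excess.

The screen itself will run below saturation, so budget a purification for each run, and rely on frozen stock only if its reactions pass step 5. The storage effect is one laboratory's qualitative observation. A week is not a proven safe limit, and you cannot correct the old Km because the error's size and direction are unknown.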